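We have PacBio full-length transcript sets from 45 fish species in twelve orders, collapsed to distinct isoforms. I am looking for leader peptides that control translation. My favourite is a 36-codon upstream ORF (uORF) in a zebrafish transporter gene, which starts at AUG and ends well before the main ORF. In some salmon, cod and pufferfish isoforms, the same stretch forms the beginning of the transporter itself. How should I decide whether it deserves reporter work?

Measure what fraction of homologous transcripts are fused, and compare it with the fractions for known regulatory uORFs in your own data. Real regulators can be fused in about a quarter of transcripts, even across distant lineages, because their genes also make fused splice variants. Rejecting yours on sight of those isoforms could lose a real one.

1. Search your isoforms with the uORF using tBLASTx, allowing E-values up to 2000 for so short a query. Keep transcripts that also match the main ORF at E below 0.1, in frame within their largest ORF.
2. Call a transcript fused if the uORF match lies inside that largest ORF, in any frame, and separate otherwise. With at least ten transcripts, calculate fused / (fused + separate).
3. Score established vertebrate peptide-dependent uORFs identically, and choose a cutoff that keeps them. Setting aside ratios of 0.3 or more keeps the known plant families, but needs checking for fish and long reads. That cutoff has no measured error rates, and support near it rests on one family. Treat a score just below yours as unresolved and worth testing.
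4. Require conservation of the same peptide region in at least three orders, with median pairwise Ka/Ks below 0.5 using one sequence per order. A constrained N-terminus would also pass.
5. Check protein databases and annotated splice variants. Flag widespread fusions as ambiguous, but keep the candidate eligible for experiments. It could serve both roles.
6. Compare a native-leader reporter with one whose conserved region is frameshifted, restoring the frame before the stop. Normalize activity to a co-transfected control, then divide by normalized reporter mRNA. Higher translation in the mutant supports sequence-dependent repression. No difference is inconclusive, since regulation may need a metabolite or particular condition.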